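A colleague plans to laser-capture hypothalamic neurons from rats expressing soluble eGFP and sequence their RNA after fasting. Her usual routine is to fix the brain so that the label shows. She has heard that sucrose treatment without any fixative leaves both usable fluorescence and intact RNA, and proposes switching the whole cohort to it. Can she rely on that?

She has good reason to try it, but should commit only one rat at first. Her usual fixation is likely to give less RNA, of poorer quality, while freezing untreated brain commonly leaves a weak signal to capture by.

The preparation works for bright cortical microglia in CX3CR1-eGFP mice. Individual cells can be recognised after ethanol and xylene, and the sections have an RNA integrity number (RIN) over 8 even after a night of soaking. Whether her neurons will show up is less certain. Sucrose may help hold the signal, but much of the success might come from a strong reporter and from putting frozen slides immediately into ethanol. A dimmer rat line could disappoint her.

For the test, all solutions should be RNase-free and contain no fixative. The mouse recipe calls for perfusion with 20 ml of phosphate-buffered saline (PBS) and then 20 ml of 20% sucrose in PBS, volumes she will need to scale up for a rat. The brain spends the night in 30% sucrose in PBS, preferably cold, before freezing in isopentane at −40 °C. Storage at −80 °C can last from a day to six months.

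She should cut 8-µm sections at −25 °C and use them within two days, keeping them at −80 °C meanwhile. Without thawing first, slides get one minute each in 70%, 95%, 100% and 100% ethanol, two five-minute changes of xylene, and an hour or more under vacuum. Only then should she count neurons at 20× and measure section RIN, as this is the state in which she will capture them.

Capture sessions need controlled humidity and must end within three hours of removal from the vacuum. She should take bright cells, clean unwanted tissue off the cap and lyse after every session, pooling roughly 400 for ultra-low-input sequencing.

I recommend switching the cohort once that rat gives distinct neurons and a RIN of about 8 or higher, with light fixation reserved for neurons she cannot see.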